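A cell-damage assay is meant to count the infectious particles in a vaccine vector stock. Dilutions are added to cultured cells, and visibly damaged wells are scored. Some cell lines, however, show very little change when infected. Their positive wells are overlooked, and the stock appears weaker than it is.

Yeast DNA repair assays can undercount as well. Repair rebuilds a nutritional gene, and is scored by growth without that nutrient. For reasons still unknown, some mutant colonies carry the correct product but fail to grow. Both assays record a later consequence, which the event does not guarantee.

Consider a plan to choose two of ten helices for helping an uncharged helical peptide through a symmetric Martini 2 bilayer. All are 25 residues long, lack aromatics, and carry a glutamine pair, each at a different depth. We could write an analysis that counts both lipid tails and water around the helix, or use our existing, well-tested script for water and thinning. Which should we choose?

The existing script also relies on consequences that need not follow. A loosened core is the counterpart of infection or repair, and a wet, thinned patch is the counterpart of damage or growth. Helices that produce the first without the second will be underrated, however reliable the code.

This can happen when polar residues lie near the midplane. They reduce tail density there, easing crossing without admitting water, whereas hydration peaks at intermediate depth. Changing cell line can make a hidden infection visible, but here the bilayer must stay the same, so the measurement has to change.

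Take the first option. Simulate each design and polyleucine for at least a microsecond. Count tail beads within 2.0 nm laterally and 0.5 nm of the centre, and water within 2.5 and 2.0 nm. Rank chiefly by tails lost, preferring deeper residues where replica errors hide the differences. Agreement among laboratories is incomplete, so verify the two choices against the wettest design by free-energy calculation.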